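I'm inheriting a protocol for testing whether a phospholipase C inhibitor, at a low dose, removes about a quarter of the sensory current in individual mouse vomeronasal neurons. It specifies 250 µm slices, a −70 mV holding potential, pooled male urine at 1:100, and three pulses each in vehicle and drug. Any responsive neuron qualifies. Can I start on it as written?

The protocol fixes the proportion I must detect without saying what it is a proportion of. That matters in any measurement with a noise floor, because a real loss that is smaller than the floor looks like ordinary scatter.

Here the starting current will be around 2–4 pA. A quarter is 0.5–1 pA, about the size of the noise, and averaging three pulses improves precision by less than twofold. I'd risk writing off a dose that works.

So it needs revising. I'll replace urine with 10 nM 17β-estradiol 3,17-disulfate (E1050) and plan on roughly 500 pA, of which a quarter is 125 pA. That size is an empirical finding with no known explanation and little independent support, so my first recordings will check it. I'll also need time to screen apical cells, since only about 12% respond at best, and sometimes fewer than 1%. Once I have one, repeated 5 s pulses in vehicle will tell me the recovery interval and whether three per condition are enough. Then I'll calculate the loss against that neuron's own control.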